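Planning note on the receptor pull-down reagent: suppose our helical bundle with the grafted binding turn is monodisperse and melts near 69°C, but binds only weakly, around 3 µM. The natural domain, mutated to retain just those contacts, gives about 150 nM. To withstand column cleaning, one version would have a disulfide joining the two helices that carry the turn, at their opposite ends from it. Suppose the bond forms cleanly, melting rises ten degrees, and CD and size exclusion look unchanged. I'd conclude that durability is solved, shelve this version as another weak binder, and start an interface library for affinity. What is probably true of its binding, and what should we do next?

Why is the graft weak? The natural domain reaches 150 nM with the same contacts, so those contacts can support about twentyfold tighter binding. The gap is roughly 1.8 kcal/mol. That points me toward how the scaffold presents the turn, rather than toward missing side chains.

Doesn't melting at 69°C mean the scaffold is already rigid? No. It tells me that almost every molecule is folded at room temperature. Folded helices can still slide, twist and splay, and they pull on the turn as they move. If the turn spends only a small part of its time in the binding shape, affinity suffers.

Could a disulfide at the far ends matter? I think it could. Helices are fairly stiff, so tying their ends restricts their register and angle along their length. The turn and disulfide close the pair into a ring. That can reduce the cost of ordering the turn on binding without touching the receptor. Do unchanged CD and size exclusion argue against this? Hardly. They report overall helicity and size, and would miss such motions.

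Could the bond instead do nothing, or fix the wrong shape? Yes. The turn might be locally strained, or the scaffold might clash with the receptor. Clean bond formation and higher melting suggest that the link suits the fold, but they cannot show that it suits the bound state.

My expectation is that this version binds more tightly, plausibly below micromolar and perhaps approaching 150 nM. I hold the direction with moderate confidence and the size with much less. I would not shelve it or start the library yet. Measure its affinity beside the parent under nonreducing conditions, then repeat after your actual cleaning cycle, since alkali can damage disulfides despite a high melting point. Build a library on the better scaffold only if binding still falls short.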